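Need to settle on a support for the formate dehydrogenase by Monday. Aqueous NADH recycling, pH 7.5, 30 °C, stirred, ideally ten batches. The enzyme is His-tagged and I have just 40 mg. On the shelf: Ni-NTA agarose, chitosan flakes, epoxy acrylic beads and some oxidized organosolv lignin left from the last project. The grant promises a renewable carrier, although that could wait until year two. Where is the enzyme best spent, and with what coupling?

I'd spend it on the Ni-NTA agarose. Binding through the tag is gentle, usually preserves most of the activity, and is reversible if the trial disappoints. Agarose comes from seaweed, so it may even satisfy the grant.

Start with 2 mg on 0.4 mL of settled resin in 50 mM phosphate, 150 mM NaCl, pH 7.5, rolling for an hour at 4 °C. Remove any imidazole, EDTA or DTT first. Wash, then assay beads and supernatant with formate and NAD at 340 nm. Run three batches in the real mixture, stirring overhead because a bar grinds agarose. If activity holds, commit 20 mg and keep the rest in reserve.

The other supports each have a place:

- Epoxy beads are the fallback if enzyme leaches or nickel upsets the partner reaction. Couple at 5 to 10 mg/g in 1 M phosphate, pH 7.5, for 20 hours, then block with glycine, expecting lower activity recovery.
- Chitosan is the year two candidate, recast as beads, activated with 0.5% glutaraldehyde and washed thoroughly.
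- Lignin comes last, since it tends to denature proteins and interferes with the assay.

Incubate some free enzyme alongside the trial. If both fade without leaching, suspect cysteine oxidation, common in this enzyme, and minimize air contact before changing support.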